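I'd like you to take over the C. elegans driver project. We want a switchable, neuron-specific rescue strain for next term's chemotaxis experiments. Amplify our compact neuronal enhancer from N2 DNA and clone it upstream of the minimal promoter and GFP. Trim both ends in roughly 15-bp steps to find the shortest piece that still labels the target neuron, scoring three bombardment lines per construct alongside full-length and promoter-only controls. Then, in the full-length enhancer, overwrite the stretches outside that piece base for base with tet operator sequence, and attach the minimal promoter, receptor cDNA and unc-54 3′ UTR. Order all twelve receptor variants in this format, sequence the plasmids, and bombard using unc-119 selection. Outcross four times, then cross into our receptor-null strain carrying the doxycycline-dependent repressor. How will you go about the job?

The expensive part of this project is making and crossing twelve sets of lines, so I would first ask what we will actually know about their driver when we order them. Three lines per truncation should expose most insertion-site and copy-number effects, and the promoter-only control covers background expression. Four outcrosses should remove most unlinked bombardment damage. The unc-54 3′ UTR can encourage some posterior gut expression, but that alone is no reason to replace it.

My concern is the jump from trimming to overwriting. Trimming the promoter-facing end both removes sequence and brings the surviving piece closer to the promoter. The final design returns that piece to its original distance without its native flanks. A core that works beside the promoter might need those flanks to work from farther away, and neither control tests that arrangement. Tet operators are also not necessarily neutral filler. They contain GATA-like motifs, create new junctions, and could weaken expression or extend it to other cells. Nor does the deletion series tell us whether repressor bound at those positions will silence the driver.

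We could therefore have convincing reporters and twelve perfectly sequenced plasmids that share a defective enhancer. Because the receptor constructs carry no GFP, the first sign might be failed chemotaxis rescue months later, which we could mistake for inactive receptor variants. Many compact worm enhancers tolerate changes in spacing, so the design may well work, but I am fairly confident that the risk justifies a few weeks of checking.

I would run the mapping as you describe and add one step before ordering the variants. I would build the exact operator-substituted enhancer with the minimal promoter, GFP and unc-54 3′ UTR, then score three lines against the full-length reporter, including in the repressor background with and without doxycycline. If it labels the target neuron specifically and switches off, I would order all twelve and continue as planned. Otherwise, we would have only one construct to redesign.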